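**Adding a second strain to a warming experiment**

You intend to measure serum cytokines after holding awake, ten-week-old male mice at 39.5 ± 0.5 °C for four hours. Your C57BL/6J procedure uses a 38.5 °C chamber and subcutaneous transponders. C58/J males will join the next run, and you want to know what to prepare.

Prepare a cooler session. C58/J males reach your target at 33.5 °C and may overshoot 40 °C at your existing setting, despite resting cooler than C57BL/6J. Restless movement, less effective heat dissipation and a higher metabolic output are all plausible reasons.

Agree a removal temperature with your veterinarian, then follow two or three C58/J males alongside C57BL/6J at 33.5 °C. Increase the heat only if the newcomers plateau below target. Once a setting holds each in range for four hours, adopt it for C58/J and report air and body temperatures for both strains.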